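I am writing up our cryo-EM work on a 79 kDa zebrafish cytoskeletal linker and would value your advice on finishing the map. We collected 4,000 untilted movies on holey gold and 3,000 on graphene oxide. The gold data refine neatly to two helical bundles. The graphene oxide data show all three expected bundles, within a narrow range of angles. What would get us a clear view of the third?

Start with the gold data, where plentiful two-bundle particles could be obscuring complete ones.

1. Recover your rejected particles, then strip the major two-bundle classes from the full stack.
2. Reclassify repeatedly in 2D using more classes, saving even rare, detailed three-bundle averages. This may discriminate better than 3D classification.
3. Verify that they supply angles missing on graphene oxide, because precedent is scant. If so, refine the intact sets together.
4. Failing that, collect a small 30–35° tilted batch. Signal drops and success varies, but proteins this small can benefit.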